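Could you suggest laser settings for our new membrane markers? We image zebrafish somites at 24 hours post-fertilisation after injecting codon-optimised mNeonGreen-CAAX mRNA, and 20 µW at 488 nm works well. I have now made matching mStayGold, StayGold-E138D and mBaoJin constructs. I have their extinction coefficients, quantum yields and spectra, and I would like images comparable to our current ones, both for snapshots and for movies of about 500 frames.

Start mStayGold at 20 µW and E138D at 40 µW. Expect mBaoJin to need more than 20 µW, by an amount you should measure. In embryos like yours, mStayGold is about as bright as mNeonGreen, E138D is about half as bright, and mBaoJin is also dimmer.

Your specifications will suggest turning the laser down, but they can overpredict embryonic signal roughly 1.5- to 3-fold. Even with a safety margin, you could end up with half the power you need. Signal also depends on how much protein folds, matures and persists in the fish, although the cause of this particular shortfall is not established.

Confirm the settings as follows.

1. Check that all four constructs share the same tag and codon optimisation.
2. Inject about 40 pg of each at the one-cell stage, together with 40 pg of mScarlet3-CAAX mRNA. The red signal corrects for uneven injections.
3. At 24 hours, image three fields in each of about 20 embryos per construct without changing any settings.
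4. Subtract each channel's laser-off background, then divide mean green by mean red. Average the fields for each embryo, and compare constructs with Kruskal–Wallis and Dunn's tests.
5. Divide each candidate's mean ratio by mNeonGreen's to obtain B. Below saturation, use 20 µW/B, taking B as 1 if the two are indistinguishable.
6. Verify that this restores your usual raw counts and image quality.
7. For movies, record several hundred frames in triplicate at several powers. Normalise to starting intensity and compare bleaching at matched initial signal. Note the power after the objective and the scanned area, since quartering the area quadruples average irradiance.

All three bleach more slowly than mNeonGreen, and E138D should outlast it even at doubled power, so do not underexpose. I would choose mStayGold for the movies. These starting values come from one microscope, and the bleaching evidence is thinner than the brightness evidence, so do complete step 7.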